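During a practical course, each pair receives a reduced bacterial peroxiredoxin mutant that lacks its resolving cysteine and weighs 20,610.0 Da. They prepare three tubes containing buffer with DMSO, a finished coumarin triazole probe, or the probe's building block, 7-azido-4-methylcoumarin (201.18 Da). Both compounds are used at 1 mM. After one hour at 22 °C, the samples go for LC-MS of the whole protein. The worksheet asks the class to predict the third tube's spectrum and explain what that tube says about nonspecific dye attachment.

**1. Why is "no change" an unsafe prediction?**

The building block is an aryl azide, and the enzyme's unusually reactive thiol can attack it at this concentration within the hour. No copper-catalyzed cycloaddition is needed. Nitrogen is released, leaving a sulfenamide.

**2. What should the class search for?**

Besides any surviving protein at 20,610.0 Da, they should calculate 20,610.0 + 201.18 − 28.01, or about 20,783.2 Da, for the adduct. They should also search below the parent for sulfur loss at 20,577.9 Da. This −32.06 Da shift differs from dehydroalanine's −34.08 Da and might reflect adduct breakdown in the spectrometer. Neither product should appear with DMSO alone or after the thiol is blocked. Because the evidence involves just one protein and azide, peak heights cannot be predicted and need a time course.

**3. Would labeling in this tube show that the fluorophore attaches nonspecifically?**

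It would not, since the group responsible is used up when the triazole probe is made. A tube containing 7-amino-4-methylcoumarin would test the fluorophore properly.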